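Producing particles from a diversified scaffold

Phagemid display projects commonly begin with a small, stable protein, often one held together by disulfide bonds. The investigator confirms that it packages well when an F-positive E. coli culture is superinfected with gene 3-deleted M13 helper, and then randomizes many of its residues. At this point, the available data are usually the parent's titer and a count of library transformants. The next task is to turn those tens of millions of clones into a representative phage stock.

Repeating the parent's protocol can give a library titer several orders of magnitude lower. Some variants may harm the host, and particles encoding them may enter other producers through F pili. A pilot containing only the parent cannot reveal this.

Begin with small superinfections of the parent, the library and a mixture of both. If the library yields well, keep the ordinary protocol. If the mixture yields far less than its proportion of parent cells predicts, the library is suppressing production by other cells.

For an affected library, divide the work between strains. F-positive cells handle cloning, recovery and titering, while F-negative cells make the phage.

First, establish the kanamycin-resistant, gene 3-deleted helper genome in an F-negative strain such as DH5alpha by transformation, since infection requires pili. Prepare electrocompetent cells from it. Separately, electroporate the library ligation into TG1, expand it without helper and isolate the plasmid pool.

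Next, electroporate that pool into the helper-bearing strain. With N equally represented clones and T transformants, expected retention is 1 − exp(−T/N). Threefold coverage keeps about 95%, a requirement that can limit very large libraries. Let the cells recover, then culture them overnight in a non-baffled flask with ampicillin (50 µg/mL) and kanamycin (70 µg/mL). Use 32°C, which tends to yield more than 37°C.

Remove the cells and titer on TG1. Ampicillin-resistant units should reach 10^10 to 10^11 per mL and outnumber kanamycin-resistant units more than 1,000-fold. When titer × volume / N gives several hundred copies per clone, pan directly from buffered, blocked supernatant. Larger libraries may need concentrating. After each selection, infect TG1, isolate plasmids and electroporate the producer strain again.

Evidence covers few scaffolds and does not establish reinfection as the cause. Verify diversity by sequencing on both sides of the packaging step, and test folding and display independently.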